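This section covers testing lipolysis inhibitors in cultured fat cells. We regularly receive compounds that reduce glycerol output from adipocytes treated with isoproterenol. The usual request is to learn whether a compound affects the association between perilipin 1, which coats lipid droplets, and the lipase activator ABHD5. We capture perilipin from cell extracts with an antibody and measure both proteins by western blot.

1. Confirm that your buffer recovers the pair from resting cells, because a buffer that destroys binding hides every drug effect.
2. Sample after 0, 1, 5 and 10 minutes of isoproterenol alone, extending until the change is complete. Stimulation frees ABHD5 from perilipin, so an inhibitor may leave more complex than vehicle. CGS9343B similarly preserves calmodulin on overexpressed KSR1 after EGF, without raising resting binding.
3. Run vehicle and compound in both resting and stimulated cells, in three independent experiments. Only the resting lanes distinguish prevented release from increased basal association.
4. Process all samples alike. Differences established in cells can survive lysis and bead incubation, so do not dismiss the assay for fear of rebinding.
5. Divide ABHD5 by captured perilipin to correct for recovery, and set resting vehicle to 1. Stimulated minus resting approaches −1 for complete release and 0 for a complete block.
6. Check viability, protein levels and cAMP production, since an upstream block also preserves the pair. Retention alone does not demonstrate direct stabilization.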